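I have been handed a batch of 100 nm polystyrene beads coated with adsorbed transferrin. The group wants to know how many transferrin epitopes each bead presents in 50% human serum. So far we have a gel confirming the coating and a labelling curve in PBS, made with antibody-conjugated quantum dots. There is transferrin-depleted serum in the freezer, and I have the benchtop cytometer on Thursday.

I could report the PBS plateau, but that could overstate the answer ten- to twentyfold. Even in depleted serum, I should expect only 5–20% of the buffer fluorescence and 5–10% of the count, probably because loosely associated proteins screen the surface. I need both media, and enough sensitivity to see a twentieth of the PBS signal.

Single beads will disappear into scatter noise, so I want many in the laser at once. My plan is as follows.

1. I will start near 10¹² beads/mL and concentrate until side scatter clears the blank. If the illuminated volume is 2 pL, that starting point gives 2,000 beads per event.
2. I will set thresholds on medium containing only probe, then fix bead concentration, flow and detector settings.
3. I will titrate probe in PBS and in 50% depleted serum, agitate for an hour at 37 °C, and read without washing.
4. I will fit background-subtracted means to F = Fmax·cʰ/(Kʰ + cʰ), with probe concentration c, half-saturating concentration K and Hill slope h, and compare plateaus.
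5. I will calibrate by reading washed, labelled beads on both cytometer and fluorimeter, using same-batch dot standards. At about one antibody per dot, dots per bead at saturation approximate accessible epitopes.

Someone will ask whether the transferrin simply came off. To find out, I will expose beads to serum, wash, and label in PBS. Recovery means it stayed, while failure calls for a gel. I will also label first, wash, and read in serum to test for optical interference. If both match PBS, the medium hinders binding, though I must assay leftover free transferrin to exclude competition.

The expected drop rests on few targets and replicates, so I will report my own ratio, as a semi-quantitative average.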